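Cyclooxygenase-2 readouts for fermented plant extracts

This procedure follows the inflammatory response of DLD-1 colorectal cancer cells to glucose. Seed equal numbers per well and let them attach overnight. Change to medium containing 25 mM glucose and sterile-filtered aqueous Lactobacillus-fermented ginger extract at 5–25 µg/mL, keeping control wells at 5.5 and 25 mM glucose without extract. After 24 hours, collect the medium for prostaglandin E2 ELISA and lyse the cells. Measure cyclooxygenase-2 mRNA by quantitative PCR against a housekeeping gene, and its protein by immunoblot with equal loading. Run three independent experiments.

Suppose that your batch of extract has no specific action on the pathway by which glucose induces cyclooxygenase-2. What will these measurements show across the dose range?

An extract without specific action could still lower these readouts by killing cells or slowing their growth. Prostaglandin E2 would be most vulnerable, because its concentration in the medium depends on how many cells are secreting it. The mRNA is measured against a housekeeping gene and the protein at equal loading, so modest cell loss would largely cancel in both. Shifting all three would require considerable cellular stress.

That is unlikely at these doses. Crude aqueous ginger extract consists largely of sugars, salts and other polar material, and generally needs far higher concentrations to harm cultured cells. Even if gingerols and shogaols made up a generous 1% of it, the top dose would supply roughly 1 µM, below their usual cytotoxic range. Exposure also lasts only 24 hours.

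Fermentation acids could act nonspecifically by changing the medium, but 25 µg/mL of pure lactic acid would be only about 0.3 mM. That is readily buffered and less than the cells themselves release. Any added sugar is likewise negligible beside 25 mM glucose, and filtration removes live bacteria that might consume it.

The measurements should therefore be essentially flat from 5 to 25 µg/mL. Cyclooxygenase-2 mRNA, protein and prostaglandin E2 should all remain near the 25 mM glucose control, exceeding the 5.5 mM control by whatever induction glucose produces in these cells. A parallel viability measurement would document this, but an inactive batch is not expected to give a dose-dependent fall that mimics an anti-inflammatory effect.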